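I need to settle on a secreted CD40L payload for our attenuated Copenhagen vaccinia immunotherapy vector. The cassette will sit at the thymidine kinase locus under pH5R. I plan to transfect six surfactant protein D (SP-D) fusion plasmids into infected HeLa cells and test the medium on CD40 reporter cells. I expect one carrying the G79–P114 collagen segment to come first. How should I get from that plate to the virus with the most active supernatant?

I should build a collagen-free linker virus alongside the screen winner, then choose by what the two recombinants secrete. In this system, fusions with that 12-repeat collagen segment are more active in the plasmid screen at similar expression. As viruses, they yield less protein and give much less active supernatant than the collagen-free design. Taking only my top plasmid forward could leave me with the weaker vector and no comparison to reveal it.

For the second construct, I will join a signal peptide, human SP-D A21–S45, SP-D D223–E252, a (GGGS)3 linker and the CD40L ectodomain, in that order. It gets the same promoter and locus. This sidesteps the low yield, although it does nothing to repair the collagen design.

Once I have both stocks, I will seed HeLa cells identically and infect at a multiplicity of infection (MOI) of 0.1. At 48 hours I will collect the medium, compare reporter activity and measure secreted fusion by immunoblot. I need the blot to see whether a weak signal reflects a shortage of protein.

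The reason for the shortage is unsettled: collagen domains might be made poorly when expression is confined to viral factories, or those viruses might grow or spread less well. To separate production from growth, I will run both recombinants at MOI 0.1 and 1 beside a matched plasmid screen, measuring virus yield too. Less protein at both doses with equal virus yield would point to poor production, without singling out factories. A reversal only at the low dose, or one accompanied by less virus, would point to dose or spread.

The six-plasmid screen is still worth doing, since it tells me which fusions can activate CD40. But I am booking two virus builds, and the one with the more active supernatant goes forward.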